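Delete a receptor, a mouse geneticist would suppose, and the protein that it induces will disappear. But ordinary chow supplies enough vitamin A to induce Stra6 in brain vessels beforehand, and much remains weeks after the deletion, possibly as leftover protein. The receptor then looks less important than it is.

Physiologists meet a related surprise with cultured rat fat. Angiotensin II lowers the message for a fat-processing enzyme in tissue collected at midday, but appears inactive in tissue taken at lights-on or after fasting, probably because a relay protein is scarce. In each case, conditions that preceded the experiment help to decide its outcome.

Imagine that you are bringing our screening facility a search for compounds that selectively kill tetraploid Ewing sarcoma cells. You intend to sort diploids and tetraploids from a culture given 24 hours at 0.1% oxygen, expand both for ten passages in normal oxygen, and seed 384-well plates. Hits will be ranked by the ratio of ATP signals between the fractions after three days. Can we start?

We would first ask what your comparison cells went through before they became the comparison. Hypoxia precedes your screen as diet and collection time precede those assays, and uniform plates cannot cancel it. There is one difference that matters: this effect emerges with time, so extra recovery is no cure. In one Ewing line, exposed diploids acquire nuclei like those of tetraploids over six to ten passages, while unexposed diploids remain unchanged. Whether drug responses also converge is unknown, but if they do, real hits would be discarded as unselective.

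A diploid sort after hypoxia does not guarantee a diploid control at screening. Before we start, prepare both fractions from never-exposed cells as well, and rank against those diploids at the same passage. Follow nuclear area in all four every few passages, and supply DNA profiles from the flasks used for plating. If you need exposed cells that are still diploid, screen them early and verify their ploidy then.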